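Dye assays are meant to measure detergent-like compounds extracted from seawater. If extracts are pooled, negatively charged compounds hide positively charged ones, probably by pairing with them before the dye can. A compound that is present goes undetected.

Elsewhere, analysts collect sugar chains by charge and trim them with an enzyme. Nucleic acids are collected too, and inhibit the trimming. In both cases, something accompanying the sample suppresses the reaction used to study it.

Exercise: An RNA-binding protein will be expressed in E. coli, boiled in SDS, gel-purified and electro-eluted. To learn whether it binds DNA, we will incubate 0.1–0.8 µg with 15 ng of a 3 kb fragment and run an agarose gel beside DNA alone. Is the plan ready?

Solution: The protein comes from cells full of its natural partner, and a partner that stays attached can obstruct the next reaction. Here bacterial RNA corresponds to the masking detergent or the enzyme's inhibitor. It probably occupies the binding surface, so a DNA binder could be scored negative.

The plan needs additions, because RNA can survive all three purification steps. Titrate mock-treated protein beside protein pretreated with RNases A and T1, starting at 0.5 and 20 units per 500 ng for 30 minutes at 37°C. Include DNA with RNase alone, and both portions without probe. Confirm that treated protein is soluble and RNA-free. If it isn't, try anion exchange or on-column urea washes with refolding.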